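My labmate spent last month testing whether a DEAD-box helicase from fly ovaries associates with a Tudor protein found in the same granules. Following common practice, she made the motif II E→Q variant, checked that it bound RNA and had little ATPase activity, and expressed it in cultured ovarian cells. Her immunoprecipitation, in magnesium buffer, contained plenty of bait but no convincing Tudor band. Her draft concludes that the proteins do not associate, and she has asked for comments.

The conclusion is premature. Her checks show that the variant holds RNA and hydrolyzes poorly, but neither shows that it retains proteins. A substitution that freezes one helicase's complex can loosen another's.

She should repeat the experiment with full-length wild type, letting complexes form in cells and trying to arrest them during extraction. That means exchanging magnesium for 1 mM EDTA, omitting ATP, binding for one hour at 4°C, and keeping EDTA in all three washes. Chelation blocks the hydrolysis that can release partners.

Because this has worked for only a couple of helicases and could break a metal-dependent contact, she also needs a 5 mM magnesium acetate sample and a magnesium plus AMP-PNP sample. Nucleotide might be required for Tudor binding, or might displace it.

For each buffer, she should divide Tudor signal by recovered helicase and judge enrichment against an empty-vector control. The variant deserves further use only if it surpasses wild type side by side. Any association should then be confirmed by reciprocal endogenous immunoprecipitation and a pull-down with purified helicase.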